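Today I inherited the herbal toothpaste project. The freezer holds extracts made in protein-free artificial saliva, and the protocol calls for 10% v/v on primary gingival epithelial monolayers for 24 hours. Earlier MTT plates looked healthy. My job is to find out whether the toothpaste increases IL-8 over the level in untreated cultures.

Healthy MTT readings cannot clear this vehicle. At 5–20%, saliva salts alone may boost IL-8 dose-dependently, perhaps 15-fold, though evidence is sparse. I'll first titrate blank saliva from 1 to 20%, divide by medium-only values, and take the highest percentage within a tolerance preset from control variation. Failing that, I'll extract in medium or try three-dimensional tissue, which lacks a consistent IL-8 rise. Each recipe, cytokine and model needs its own check. Then I'll hold saliva constant across doses and divide toothpaste results by matched blanks.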